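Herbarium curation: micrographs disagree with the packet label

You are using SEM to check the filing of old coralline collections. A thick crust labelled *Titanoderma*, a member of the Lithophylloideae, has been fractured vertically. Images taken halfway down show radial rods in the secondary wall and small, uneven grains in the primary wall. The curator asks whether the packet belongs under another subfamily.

Refiling now could turn a difference between tissues into a wrong identification. Halfway down, you are probably in perithallus. In the related *Lithophyllum*, that tissue often appears granular while the hypothallus of the same specimen has regular rhomboidal plates.

Return to the stub and locate the lowest cells, against the substrate. If they were lost during collection, seek prostrate cells above a buried conceptacle, close to its pore canal. Magnify the junctions between filaments and examine the outermost layer face-on, disregarding secondary rods and the lumen lining. Check several cells for thin rhomboids about 0.3–0.4 µm across, and put the tissue on the annotation slip. Use epithallial and meristem side walls only as a fallback, leaving the shape undetermined if they yield nothing but irregular grains.

Even for *Lithophyllum*, observations are few and other laboratories' findings are mixed. Before applying this to *Titanoderma*, examine matching tissue in sequenced specimens of that genus and of other subfamilies. Rhomboids with radial rods would support the present filing, but would not prove it.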